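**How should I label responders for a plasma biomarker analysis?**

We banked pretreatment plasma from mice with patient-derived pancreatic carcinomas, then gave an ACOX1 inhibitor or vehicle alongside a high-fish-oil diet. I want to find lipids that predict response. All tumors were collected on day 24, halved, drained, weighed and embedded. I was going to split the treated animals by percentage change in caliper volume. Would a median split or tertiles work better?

Keep response continuous, but change what you measure first. Under fish oil plus ACOX1 inhibition, a tumor can lose cancer cells and stay large, seemingly padded by fluid, necrosis and maybe stroma. Either split could label your best responders as resistant.

Go back to the blocks and take at least three evenly spaced, complete sections from each. Stain for pan-keratin, vimentin and nuclei, with adjacent H&E to outline necrosis. Scan edge to edge, since attractive fields favor surviving cancer. With labels hidden and thresholds locked, score keratin-positive cells that have intact nuclei, leaving out skin and necrotic zones.

Divide their area by all tissue area, counting necrosis and stroma but no tears or cavities. Multiply by drained weight. Then model log burden using treatment, lipid level and their interaction, accounting for baseline size and donor. The interaction tells you whether a lipid predicts benefit.

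Keep torn specimens, and hand-check scores in both arms. Support for this effect is still slim, so plot burden against volume and inspect the tumors that disagree.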